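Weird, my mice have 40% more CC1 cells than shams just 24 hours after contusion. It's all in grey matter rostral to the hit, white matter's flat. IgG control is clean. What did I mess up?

Probably nothing. My bet is that the extra cells are grey matter neurons, which can become CC1-positive near a contusion by 24 hours, even while CC1 works in shams and injured white matter. That's too soon to plausibly make 40% more oligodendrocytes, and a clean IgG control can't tell you which cells the antibody binds.

I'd check these in order:

1. Stain spare injured and sham sections for CC1, Sox10 and rabbit NeuN, and compare CC1/NeuN overlap to see how much of the excess is neuronal. Injury can weaken NeuN, so count only CC1/Sox10 double positives as oligodendrocytes.
2. CC1 recognises QKI7, which reactive astrocytes can also express. If the extra cells lack Sox10 and NeuN, try Sox9 or Aldh1l1. GFAP can be weak in grey matter this early, and Olig2 can appear in reactive astrocytes.
3. Faint oligodendrocytes may have brightened enough to cross your threshold. In that case the extra cells will be Sox10-positive, but total Sox10 counts will be flat. Recount blind, finding nuclei first and then scoring CC1, with both groups stained together.
4. The sections may come from different levels, as grey matter size and composition change along the cord. Match segments to the shams, and compare raw counts and areas as well as density.

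Before staining anything, look at the extra cells in your existing images. Large bodies with large, pale nuclei suggest neurons. Oligodendrocytes have compact, round or oval bodies, whereas astrocytes tend to look more irregular and branched. If the co-stain leaves you unsure, run ASPA on adjacent sections, and only believe the increase if it shows up there too. Until the cells are identified, restrict oligodendrocyte claims to white matter.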